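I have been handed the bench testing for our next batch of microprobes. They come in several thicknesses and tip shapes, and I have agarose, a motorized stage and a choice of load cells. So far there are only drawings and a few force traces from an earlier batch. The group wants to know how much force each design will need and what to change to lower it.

I should film the cracks and measure withdrawal before recommending any change. Ranking peak forces would not tell me whether to sharpen or lubricate.

Over short distances, thin, sharp tips tend to cut straight cracks at almost steady force. Blunt or thick ones can make cones and compress the gel, steepening the slope by tens of times or more. Friction also produces a climb, possibly more so at depth. Labs disagree about sharp probes, so I must check ours rather than trust the drawings.

I will start with full-depth pilots, including the bluntest design, and size the load cell generously. Then I will film with DiI at 2 mg/mL in ethanol, noting crack shape, mode switches and whether penetration keeps up with travel. A strong pull during withdrawal will suggest friction or adhesion.

Each trial gets its own φ, the post-puncture slope divided by the pre-puncture slope. Below about 0.3 suggests straight cracking for short polyimide insertions, but the footage will decide which trials I average together.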